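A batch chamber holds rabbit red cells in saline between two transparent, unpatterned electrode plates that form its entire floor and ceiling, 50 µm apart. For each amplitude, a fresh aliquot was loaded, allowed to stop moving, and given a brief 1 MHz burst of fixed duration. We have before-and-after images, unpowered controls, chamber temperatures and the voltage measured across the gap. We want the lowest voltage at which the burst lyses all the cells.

Count survivors in the stationary images and take the lowest voltage that reproducibly leaves none. The justification follows from how each count arises.

A cell ruptures electrically when its local field is strong enough for long enough. Survival therefore depends on both its susceptibility and its position. Over planar interdigitated electrodes in saline near 1 MHz, position can dominate: negative dielectrophoresis steers resting cells to weak regions above the electrode centres. Such devices need continuous flow and a comparison of outlet with inlet at each speed.

Here, continuous plates face each other across the whole chamber. For a gap d and a sinusoidal peak-to-peak voltage Vpp, the peak applied field is E = Vpp/(2d) throughout. Each volt peak-to-peak thus supplies 10,000 V/m across 50 µm. Dielectrophoretic force scales with the gradient of E², which is essentially zero for this applied field. Cells have no sheltered region to move into, and flow would not improve their exposure.

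It follows that the fraction lysed at a given voltage estimates the fraction of cells susceptible to that field and burst length. The ordinary analysis applies:

1. Count intact cells before exposure, N0, and afterwards, N, using the same area and the same delay for every aliquot.
2. Calculate the lysed fraction as F = 1 − N/N0.
3. Check that unpowered controls show negligible loss, so that handling is not responsible.
4. Exclude exposures that approached 50 °C, because saline heats in a uniform field too.
5. Plot F against voltage and select the lowest setting where F reaches 1 and stays there at higher settings. The threshold lies between this setting and the one below it.
6. Repeat that setting with fresh aliquots, inspecting additional areas for rare survivors.

Report the voltage and corresponding field along with the gap, buffer, frequency, burst length and number of cells counted.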